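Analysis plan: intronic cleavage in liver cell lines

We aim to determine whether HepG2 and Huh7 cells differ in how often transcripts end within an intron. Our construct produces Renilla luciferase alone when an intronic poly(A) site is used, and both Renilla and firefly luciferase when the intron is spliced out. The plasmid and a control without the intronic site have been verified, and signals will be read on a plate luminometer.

Luciferase assays normally use transient transfection, but this can hide differences in poly(A)-site choice between lines, even when the reporter responds to cleavage inhibitors. We will therefore integrate both constructs with piggyBac, making three independent pools per construct per line and selecting for about two weeks, until free plasmid clears. Each pool's score will be log2(Renilla/firefly) minus its line's control value, with higher scores indicating more intronic cleavage. Because evidence for integration is limited, we will check the direction against endogenous intronic sites by RT-qPCR.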